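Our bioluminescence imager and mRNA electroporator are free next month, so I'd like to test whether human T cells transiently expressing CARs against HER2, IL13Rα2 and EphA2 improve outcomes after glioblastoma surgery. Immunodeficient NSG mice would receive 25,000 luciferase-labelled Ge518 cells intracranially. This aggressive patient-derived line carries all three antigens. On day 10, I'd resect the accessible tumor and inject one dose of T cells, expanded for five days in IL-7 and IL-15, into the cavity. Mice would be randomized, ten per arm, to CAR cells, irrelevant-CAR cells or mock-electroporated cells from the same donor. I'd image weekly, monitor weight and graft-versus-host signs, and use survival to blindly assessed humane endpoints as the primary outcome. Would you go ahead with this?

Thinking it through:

CAR expression from electroporated mRNA peaks within about a day and fades over roughly a week, so the first question is whether one dose has time to work. Delivered into the cavity, the cells need no time to traffic, and they meet the tumor when its burden is lowest. If the remnant doubles every three days, say, killing ninety percent buys a little over three doublings, or ten days. Distant infiltrating cells may well cause relapse, but a survival endpoint can register that delay without any cures. Having three targets on the line also makes antigen escape unlikely during so brief an attack.

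Surgery could blur the comparison, either by curing the controls or by leaving very uneven remnants. An aggressive line given ten days to establish is unlikely to be eliminated by removing only the accessible mass, and randomization keeps variation in the remnant from systematically favouring one arm. With ten mice per group, we have about eighty percent power for a difference of 1.3 standard deviations. If survival scatters by five days, that is about a week, which is a reasonable threshold for a first efficacy test.

Donor T cells might also attack the tumor through alloreactivity, particularly after cytokine expansion. However, both control arms share the donor, culture and electroporation, and the irrelevant CAR accounts for effects of expressing a receptor at all. An advantage over those arms would therefore point to antigen recognition. Graft-versus-host disease could in principle trigger humane endpoints unrelated to tumor, since the T cells outlast their CARs. It usually takes weeks, though, should be limited after a local dose, and would affect all arms. Weekly imaging alongside weight and clinical signs lets us distinguish it from progression, while blinding protects the endpoint decisions.

Yes, we should go ahead as planned. The size of any benefit remains open, but we can be reasonably confident that this design will give a fair and interpretable test of the treatment after surgery.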